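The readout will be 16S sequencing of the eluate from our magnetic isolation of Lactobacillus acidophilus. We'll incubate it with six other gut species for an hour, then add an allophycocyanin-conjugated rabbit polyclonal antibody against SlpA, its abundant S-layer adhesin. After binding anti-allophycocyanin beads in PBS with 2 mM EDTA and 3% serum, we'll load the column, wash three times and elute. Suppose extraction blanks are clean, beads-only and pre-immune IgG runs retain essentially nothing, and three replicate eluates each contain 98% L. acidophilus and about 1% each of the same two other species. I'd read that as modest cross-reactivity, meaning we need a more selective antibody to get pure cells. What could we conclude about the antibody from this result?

The same two species appear three times, so I want a systematic cause. Clean blanks argue against reagent contamination, and the empty beads-only and pre-immune runs dispose of cells independently sticking to the column, beads or rabbit IgG. Differences in 16S copy number could distort the percentages, but would not put those species in the eluate.

So their recovery seems to depend on anti-SlpA. A polyclonal could recognise their surface proteins, but does it have to touch them at all? I am treating SlpA as a handle, yet it is also an adhesin, and it has an hour with six potential partners before the antibody arrives. Anything attached to L. acidophilus would ride through with it. Selective adhesion would give the same two passengers each time, even with a perfectly specific antibody.

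Would the buffer separate them? EDTA weakens contacts that need divalent cations, but I cannot assume these do. Serum blocks nonspecific binding, though it can also agglutinate bacteria. Three washes remove loose cells without necessarily breaking aggregates. Neither control helps here, because neither retains L. acidophilus, so its passengers would be lost too.

That leaves cross-reactivity and co-capture predicting the same result, and a more selective antibody would fix only the first. To separate them, I need to remove the carrier. Direct recognition should still recover the two species when L. acidophilus is absent. If their recovery collapses, it depends on L. acidophilus, most plausibly through adhesion, although transfer of shed SlpA could also do it. Percentages from a nearly empty eluate would mislead me, so this comparison needs absolute amounts.

I can conclude that the antibody yields a highly enriched L. acidophilus fraction, but not that it cross-reacts. I would keep it for now and run the identical isolation on the six species with and without L. acidophilus, measuring the two species by qPCR. Only substantial capture without the target would send me looking for another antibody.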